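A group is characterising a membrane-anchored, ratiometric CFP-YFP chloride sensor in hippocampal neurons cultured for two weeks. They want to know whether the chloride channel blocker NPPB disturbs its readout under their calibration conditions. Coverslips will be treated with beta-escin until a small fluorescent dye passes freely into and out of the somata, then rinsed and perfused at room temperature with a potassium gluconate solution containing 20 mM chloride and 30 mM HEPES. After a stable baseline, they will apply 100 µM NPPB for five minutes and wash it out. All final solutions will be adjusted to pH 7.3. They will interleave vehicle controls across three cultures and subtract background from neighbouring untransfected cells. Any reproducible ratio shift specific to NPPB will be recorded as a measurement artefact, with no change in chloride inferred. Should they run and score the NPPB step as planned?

Calling every NPPB-specific shift an artefact is safe only if the drug cannot change chloride at the sensor. In an intact neuron it certainly could, by altering the balance between channels and transporters. Here, though, the somata pass a dye much larger than chloride in both directions, and perfusion supplies an effectively unlimited reservoir at 20 mM. Blocking native channels should make little difference beside such large openings.

Would those openings survive the rinse? Beta-escin acts on membrane cholesterol, and the permeability it produces generally persists after the free detergent is removed, so I see little reason to expect resealing during a short experiment at room temperature. Any chloride released from organelles should escape to the bath quickly compared with a five-minute application. Fixed cellular charges might keep the local concentration slightly different from the bath, but that offset does not depend on channel activity. A soluble sensor might leak away through the pores, whereas this one is anchored, and the stable baseline will show whether its signal is holding.

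I also have to consider protons, because YFP is sensitive to pH and NPPB can carry protons across membranes. With the cell interior open to 30 mM HEPES and every final solution adjusted to 7.3, a sustained pH change is unlikely. Solvent effects and bleaching should appear in the interleaved vehicle controls, and washout will help distinguish a drug response from drift.

NPPB could still absorb some excitation light, quench a fluorophore or interact with the sensor at the membrane. Subtracting untransfected cells removes added background but would leave these effects in the ratio. That is appropriate, since they are precisely the disturbances the group wants to detect, and the scoring does not require knowing which one occurred.

I find no credible route to a sustained chloride change under these conditions, so I am fairly confident that a reproducible shift would mean what they say it means. They should run and score the NPPB step as planned, as a test of the readout under their calibration conditions.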